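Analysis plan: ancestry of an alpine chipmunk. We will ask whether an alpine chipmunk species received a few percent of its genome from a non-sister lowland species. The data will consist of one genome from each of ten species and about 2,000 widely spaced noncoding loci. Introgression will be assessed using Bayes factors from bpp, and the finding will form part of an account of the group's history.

Our conclusion will rest on a set of analyses. In Drosophila coding data with one sequence per species, a weak event's decisive support depends on the species included and the other events modelled, which a lone triplet cannot reveal. Whether noncoding chipmunk loci behave likewise is not established, so we will check.

Loci will be assigned at random to two equal sets, with priors fixed throughout. The first will be analysed with three, about five and all ten species. Both larger samples will be fitted with and without other major events, always retaining the lineages involved. We will budget several days per ten-species run.

A Bayes factor above 100 will count as support, one of 0.01 or below as rejection, and any other as inconclusive. Because this design can reveal inconsistency but cannot explain or adjudicate it, no run will override another. Conflicting or inconclusive outcomes will be reported as unresolved. A consistent verdict will be retested on the second set, and we will claim introgression only if support persists in every analysis.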